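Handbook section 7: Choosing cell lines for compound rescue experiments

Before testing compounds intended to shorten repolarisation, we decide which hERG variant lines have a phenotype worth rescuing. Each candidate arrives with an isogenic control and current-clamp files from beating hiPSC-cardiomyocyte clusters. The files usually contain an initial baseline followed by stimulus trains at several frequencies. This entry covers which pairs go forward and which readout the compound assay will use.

Compare both spontaneous and paced APD90 before rejecting any pair. A paced comparison alone can discard a useful disease model.

1. Specify both endpoints in advance and adjust for two tests, because either could qualify a line.
2. Average at least ten consecutive steady baseline beats recorded without holding current. These preserve late-diastolic voltage differences, which stimulation probably cuts short.
3. Take paced values from around 1 Hz or lower, and tabulate capture. Rapid trains exclude long-APD clusters, shrinking the apparent room for rescue.
4. Measure take-off potential, upstroke velocity and APD20. A depolarised start that disappears with pacing, a slower rise and longer APD20 point to diastole, even when maximum diastolic potentials agree.
5. Inspect cycle length when only the baseline differs. Slow beating itself prolongs APD, so a slower, longer-APD line needs comparison at overlapping cycle lengths.
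6. Carry both recording modes into the compound assay, because rescue cannot be seen under conditions that conceal the defect.

This masking has little evidence behind it and may not occur in quiescent cells. Confirm it in a fresh differentiation before ordering compounds.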